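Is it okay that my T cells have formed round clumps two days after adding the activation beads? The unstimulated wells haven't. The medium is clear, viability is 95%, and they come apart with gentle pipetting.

Yes, that is just what well-activated T cells look like on day two. Activation makes them stickier through adhesion molecules such as LFA-1, so they gather around the beads and each other. Clear medium, 95% viability and clumps that disperse easily and appear only in stimulated wells all point to a healthy culture.

You can leave the clusters alone except when counting or splitting. Growth usually speeds up from about day three, so if you are expanding the cells, count every day or two and keep them around 0.5 to 1 million/mL with fresh medium and your usual IL-2 (30 to 100 U/mL is common). Feed sooner if the medium turns yellow. For a three- or four-day proliferation assay, they can usually sit undisturbed until harvest.

When you harvest, pipette thoroughly before putting the tube on the magnet, because cells still attached to the beads will be lost with them.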